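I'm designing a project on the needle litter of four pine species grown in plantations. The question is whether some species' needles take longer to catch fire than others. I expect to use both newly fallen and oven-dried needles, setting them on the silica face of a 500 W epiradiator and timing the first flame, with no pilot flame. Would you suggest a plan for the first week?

Spend that week establishing whether the silica face leaves you any delay to time. With grass leaves it doesn't: they ignite instantly on a 500 W disc. Needles are thicker, but you shouldn't assume that thickness will protect you.

For South African grasses, raising the sample solves the problem and yields species-dependent delays of about one to four seconds. That hasn't been established for pine litter, so borrow the arrangement and check it. Set 2-mm wire mesh 1 cm above the face, with 370–400 °C measured at the empty mesh and 0.1 m/s of vertical airflow. Chop the needles to 2 cm and weigh them into 0.2 g lots.

Take about five lots of your driest needles and five of your wettest for each position, bare face and mesh. Film at 25 frames per second and count from placement to first flame. Keep direct contact if its delays repeat well and clearly outlast the act of loading. If needles flare on arrival, confirm that the mesh gives timeable delays and compare the four pines there.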